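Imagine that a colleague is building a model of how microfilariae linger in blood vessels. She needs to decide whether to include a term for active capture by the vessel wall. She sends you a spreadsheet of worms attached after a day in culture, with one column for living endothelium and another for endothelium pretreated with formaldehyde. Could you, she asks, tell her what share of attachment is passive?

You might divide the fixed count by the live count. But fixation can make endothelium ten or more times as adhesive, so your passive share could reach a thousand percent. You would be modelling a surface that the fixative created.

Ask her for unfixed monolayers instead, exposed to sodium azide for two hours at 37°C and washed five times in warm PBS. She should use the lowest dose that stops activity and preserves coverage. Above all, she must confirm both after washing and a day later, because cells that recover will inflate the passive share. She also needs matched serum, motile worms and nearly empty cell-free wells.

Now take d, the natural log of azide over live counts, for each of n independent experiments. Exponentiate mean(d) for her estimate, and mean(d) ± t × SD(d)/√n for its 90% interval, with n − 1 degrees of freedom. Dropping the active term requires that interval to fit a margin chosen beforehand.

The evidence here is slim and varies among labs, so have her compare both treatments herself, including under flow, before modelling real vessels.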